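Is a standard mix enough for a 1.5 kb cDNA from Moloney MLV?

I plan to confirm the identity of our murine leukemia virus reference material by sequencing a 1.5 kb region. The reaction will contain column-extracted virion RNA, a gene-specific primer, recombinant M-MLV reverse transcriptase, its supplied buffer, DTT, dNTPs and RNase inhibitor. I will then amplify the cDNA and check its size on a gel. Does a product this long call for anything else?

Your mix is enough. Products of this length do become a problem when permeabilized Moloney particles copy their own genomes inside their cores. At 3.3 mM MgCl2 and modest dNTP levels, that reaction needs millimolar ribonucleotides, such as 6.7 mM ATP, along with the core stabilizer inositol hexakisphosphate (IP6). You have extracted RNA and a recombinant enzyme, so there are no cores in your tube. Free reverse transcriptase copies a primed template without either supplement.

For a typical 20 µL reaction, proceed as follows.

1. Treat the RNA with DNase, then remove or inactivate the DNase. This keeps DNA carried over from cells from being mistaken for cDNA.

2. Combine the RNA with 2 pmol of your primer and 1 µL of a mix containing 10 mM of each dNTP. Bring the volume to 12 µL with nuclease-free water.

3. Heat at 65 °C for five minutes to loosen RNA structure, then chill on ice.

4. Add 4 µL of 5× buffer, 2 µL of 0.1 M DTT and 1 µL of RNase inhibitor. Warm to 37 °C for two minutes.

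5. Add 1 µL of enzyme, usually 200 units. Prepare a matching tube with water in place of enzyme to reveal any remaining DNA.

6. Incubate at 37 °C for 50 minutes, then inactivate at 70 °C for 15 minutes. Follow your supplier's conditions if they differ.

7. Amplify 2 µL from each tube, allowing enough extension time for 1.5 kb, and include a PCR control without template.

8. Run all three products on a gel beside a size ladder.

If the band is faint, check RNA integrity and primer design, as you would for any RT-PCR. Use the standard mix as planned, and send the product for sequencing if it is the right size and both controls are blank.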